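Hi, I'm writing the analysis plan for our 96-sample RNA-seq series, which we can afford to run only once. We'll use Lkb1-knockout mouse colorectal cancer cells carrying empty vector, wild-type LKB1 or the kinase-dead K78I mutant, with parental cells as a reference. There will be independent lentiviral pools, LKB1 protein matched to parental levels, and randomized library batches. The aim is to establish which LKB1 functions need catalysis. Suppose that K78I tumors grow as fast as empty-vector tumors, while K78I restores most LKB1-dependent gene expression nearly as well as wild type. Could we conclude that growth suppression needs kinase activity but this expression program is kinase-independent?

The two halves of the conclusion rest on different assumptions. Failure of K78I to suppress growth could reflect poor expression or an unusual clone, but matched protein and independent pools largely exclude both. Provided wild type suppresses growth in the same experiment, the result supports a requirement for catalysis. Randomized library batches likewise make a technical origin for the expression rescue unlikely, and the empty vector controls for transduction.

Calling that rescue kinase-independent, however, requires K78I to have no meaningful activity in these cells. Replacing the lysine that positions ATP severely impairs a kinase, but does not guarantee zero activity, and matching protein levels says nothing about this. LKB1 acts by activating AMPK and related kinases, including the SIKs, so a small input can be amplified. A few percent of normal activity might sustain enough SIK signalling to restore transcription while falling short of what growth suppression requires. A weakly active mutant would then give exactly the proposed pattern.

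That alternative is serious because much of LKB1's known transcriptional influence runs through phosphorylation, notably SIK control of CRTC coactivators and class IIa histone deacetylases. Restoring most of the program by scaffolding alone would be surprising. More replicates of K78I cannot separate the explanations, since both predict the same expression profile.

The conclusion of kinase independence would therefore be unsafe, and the design should change before the single run. Some samples should be reassigned to a second mutant that disables catalysis differently, such as D194A at the magnesium-binding aspartate, expressed at matched levels. Before sequencing, both mutants should be compared with empty vector and wild type for phosphorylation of LKB1 substrates, especially the SIK activation loop. Rescue by both mutants with substrate phosphorylation at knockout levels would support kinase independence, whereas rescue by K78I alone would point to residual activity.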